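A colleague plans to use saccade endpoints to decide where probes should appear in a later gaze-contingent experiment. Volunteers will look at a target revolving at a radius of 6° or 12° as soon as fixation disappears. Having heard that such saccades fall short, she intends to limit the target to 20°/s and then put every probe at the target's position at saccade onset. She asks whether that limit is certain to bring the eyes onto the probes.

Each endpoint comes from a saccade launched towards a target that keeps moving. Such saccades land inside the orbit, and more so as speed rises. On a 12° radius, they lose about a quarter of their amplitude at 0.5 revolutions per second (rev/s) and nearly half at 2 rev/s.

Her limit is the best bet, but it is no guarantee. Undershoot appears to follow linear speed, although revolution rate plus radius accounts for it nearly as well. Even if the limit works as expected, gain (amplitude divided by radius) will be about 0.85, leaving the eyes nearly 2° inside her larger orbit.

She should first decide the lowest gain, g, that her probes can tolerate, and try v = −100 ln[(g − 0.39)/0.56]. Requiring 0.90 would lower the ceiling to about 9°/s. For radius R, the rate is f = v/(2πR), so 20°/s means about 0.53 rev/s at 6° and 0.26 rev/s at 12°.

Next she should pilot speeds around the ceiling on both orbits, matching them once for linear speed and once for rate. Intermixed stationary trials will supply each volunteer's baseline gain and peak velocity. She should blank the target at saccade onset to limit adaptation, and keep short saccades so that the shortfall stays visible. Acceptable gain that agrees at matched linear speed justifies one ceiling; otherwise each orbit needs its own.

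Direction requires a separate analysis, because the limit protects only amplitude. On her larger orbit, expect saccades to point to the target's position about 80 ms before onset, some 7.5° of polar angle behind. Scatter there is roughly √[6.5² + (360f × 0.087)²], or about 10° of polar angle. Excessive lag or scatter calls for slower motion.

These values assume no postsaccadic feedback, so she should recheck them with probes present. She should position the probes from the measured gain and direction, rather than assume the eyes will reach the target.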